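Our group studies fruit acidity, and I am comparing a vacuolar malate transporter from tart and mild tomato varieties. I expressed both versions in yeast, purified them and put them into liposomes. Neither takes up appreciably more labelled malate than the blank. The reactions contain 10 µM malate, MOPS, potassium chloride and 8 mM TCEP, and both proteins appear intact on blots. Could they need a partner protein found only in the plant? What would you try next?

Test the buffer before hunting for a partner. TCEP bears three carboxylates and outnumbers your malate 800 to one. Despite its larger size, it could inhibit both proteins down to blank levels. Prepare the liposomes without it, then compare initial rates with no reductant, 0.5 mM TCEP, 8 mM TCEP and 8 mM β-mercaptoethanol. Match pH and cations, and give each condition a blank. If only high TCEP suppresses uptake, drop it and compare your varieties again. This effect is known from one bacterial carrier, so that check will show whether it extends to tomato.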